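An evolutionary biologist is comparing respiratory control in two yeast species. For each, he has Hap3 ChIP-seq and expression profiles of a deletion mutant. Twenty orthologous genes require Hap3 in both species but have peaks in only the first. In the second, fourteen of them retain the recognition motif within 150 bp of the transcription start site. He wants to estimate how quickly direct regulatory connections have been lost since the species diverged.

Fourteen apparent losses retain both Hap3 dependence and a motif close to the start site, just where ChIP can overlook this complex.

**Question 1: Why would counting twenty losses distort the rate?**

Every detection failure would become an evolutionary event. ChIP can miss around a third of this complex's occupied sites, enough to mimic extensive rewiring. The fraction may differ between species, so he should measure recovery of independently known targets in each.

**Question 2: How should he score the genes today?**

The fourteen are unresolved and possibly still direct. The other six are likely indirect if scanning, extended just downstream of their start sites, finds no motif. He should calculate provisional rates using both six and twenty losses.

**Question 3: How can he narrow that range?**

Additional high-quality ChIP data may restore many connections, but repeated absence cannot establish loss. For the remainder, he should compare UV-induced pyrimidine dimer patterns in cells and naked DNA, which requires no fixation or antibody. A footprint that disappears upon HAP3 deletion shows retained binding, and motif mutation tests retained function.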